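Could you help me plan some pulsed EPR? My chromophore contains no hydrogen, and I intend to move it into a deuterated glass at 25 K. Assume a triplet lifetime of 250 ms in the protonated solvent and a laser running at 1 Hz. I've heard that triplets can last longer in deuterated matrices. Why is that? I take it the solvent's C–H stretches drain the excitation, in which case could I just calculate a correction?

Your triplet may indeed last longer, despite having no hydrogens of its own. That of Y3N@C80 appears to persist about a third longer in deuterated toluene at 20 K. Your explanation is plausible but unproven: C–H vibrations may accept the energy more easily than C–D vibrations, though differences in leftover oxygen or in freezing could also produce that gap. There is no established factor to apply to your glass.

What is certain is that decay rates add. Your total would be 4 s⁻¹, so losing a contribution of just 1 s⁻¹, for any reason, would take the lifetime from 250 to about 330 ms. At 1 Hz, the fraction surviving to the next flash would rise from about 2% to 5%, adding distortion. Your spacing is only four lifetimes, well short of the ten that would let you leave things alone.

Put the deuterated sample you mean to study in the spectrometer at 25 K. Start with flashes about two seconds apart, and trace the echo against delay out to roughly 1.7 s, or five of the lifetimes you might expect. Fit the triplet decay separately from spin–lattice relaxation. If relaxation is much faster, as it is for Y3N@C80 in cold deuterated toluene, the slow component is your lifetime τ. Repeat at half the rate, and go on halving until the fitted τ and the signal per shot both settle. Quote the matrix and its isotopic composition with the value.

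Should you want to claim an isotope effect, make two or more samples per solvent with identical degassing and freezing, and claim it only if the gap clearly exceeds the spread among duplicates.

You needn't settle the cause to get good spectra. Leave at least 5τ between flashes, which brings carry-over below 1%. If τ came out at 330 ms, for example, you would run at 0.6 Hz or slower.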